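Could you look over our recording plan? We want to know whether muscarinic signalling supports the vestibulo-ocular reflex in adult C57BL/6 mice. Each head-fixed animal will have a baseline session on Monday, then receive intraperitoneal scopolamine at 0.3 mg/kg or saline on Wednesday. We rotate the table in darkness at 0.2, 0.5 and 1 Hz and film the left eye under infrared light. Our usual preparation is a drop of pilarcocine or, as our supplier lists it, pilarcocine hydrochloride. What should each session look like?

Your eye traces come from software that finds the pupil in each frame. In darkness, a mouse's pupil grows too wide to follow reliably, so pilocarpine is used to contract the sphincter through its muscarinic receptors. Scopolamine blocks those same receptors. Expect it to dilate the pupil within minutes and for at least an hour and a half, leaving your treated group hard to track. Stronger pilocarpine or carbachol would face the same block, with more risk of systemic effects.

The essential change is to weaken the opposing, adrenergic dilator too. Add brimonidine 0.2%/timolol 0.5% (Combigan), whose brimonidine reduces noradrenaline release.

1. Give both preparations to every mouse on both days, saline controls included. Otherwise, drop effects will be confounded with scopolamine's.
2. Pilot the schedule in scopolamine-treated mice in darkness. An unvalidated starting point is 1–2 μL of brimonidine/timolol on the left eye at injection, then a similar volume of 1–2% pilocarpine five minutes later. Wick away the excess each time.
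3. Start recording about 15 minutes after the second drop. Use the smallest dose that holds tracking, finish within 90 minutes of injection, and match timing between groups.
4. Log pupil diameter and correct the calibration for it, since the groups may still differ.
5. Watch alertness and temperature. Brimonidine can sedate, lowering gain, and timolol can slow the heart. Check for side effects in saline mice by comparing the combination with pilocarpine alone.
6. Calculate gain as eye amplitude divided by table amplitude. Scopolamine itself can roughly halve it, so inspect the video before blaming a low value on tracking.

The advantage over pilocarpine alone rests on reported experience rather than comparative pupil measurements, so confirm it in your pilot.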